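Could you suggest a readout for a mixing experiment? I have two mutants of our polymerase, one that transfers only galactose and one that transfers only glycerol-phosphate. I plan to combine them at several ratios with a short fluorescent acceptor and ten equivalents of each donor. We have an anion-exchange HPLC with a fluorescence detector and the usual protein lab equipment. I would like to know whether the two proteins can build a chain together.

The usual approach is to look for a series of later peaks, but successful cooperation could leave your trace nearly unchanged. Each galactose pulls a short chain earlier and each glycerol-phosphate pushes it later. These shifts can cancel across five or more repeats, and your donor supply favors short products.

First, make standards. React the acceptor with the appropriate mutant and its donor, filter out the protein, and repeat with the other mutant, saving some at each step. HPLC suits these individual transfers. Check that the standards separate from acceptor on a 25% polyacrylamide gel, since single-repeat resolution is not assured.

Next, combine your quenched mixtures with equal volumes of 2 M sucrose and run them on that gel system. Include untouched acceptor, each mutant alone, wild type, and reactions lacking enzyme or acceptor. Record fluorescence before staining with Alcian blue and silver. Cooperation appears as an acceptor-dependent ladder or smear distinct from the acceptor and single-mutant lanes.

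If a mixture is ambiguous, give it a hundredfold donor excess overnight and use the column to seek long, late-eluting polymer.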